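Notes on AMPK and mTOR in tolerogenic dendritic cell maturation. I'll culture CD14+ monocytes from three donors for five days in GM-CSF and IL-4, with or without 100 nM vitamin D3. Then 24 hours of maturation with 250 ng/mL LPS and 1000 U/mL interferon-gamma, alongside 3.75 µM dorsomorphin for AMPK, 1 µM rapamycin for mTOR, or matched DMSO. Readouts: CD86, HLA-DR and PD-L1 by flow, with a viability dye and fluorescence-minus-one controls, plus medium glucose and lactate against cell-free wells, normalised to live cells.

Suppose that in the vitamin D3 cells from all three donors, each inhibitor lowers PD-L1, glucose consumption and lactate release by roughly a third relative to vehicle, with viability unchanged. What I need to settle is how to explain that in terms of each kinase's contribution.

Your two inhibitors sit very differently relative to their targets. Rapamycin acts at roughly nanomolar levels, so 1 µM saturates the rapamycin-sensitive part of mTORC1, and 24 hours may also reduce mTORC2 assembly. Either way, the effect points to mTOR.

Dorsomorphin competes with millimolar cellular ATP, and convincing AMPK inhibition in cells often takes roughly 10 µM or more. It blocks BMP receptors at roughly 0.5 to 1 µM and inhibits several other kinases at least as potently as AMPK. At 3.75 µM, AMPK may be only partly inhibited while other targets are substantially blocked, which could easily account for a one-third fall. Unchanged viability does not exclude this.

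Could glucose run out? A million cells per millilitre might use roughly 2 to 5 mM daily, against 11 mM in fresh RPMI, so probably not, and your measurements will show it.

You can conclude that rapamycin-sensitive mTOR signalling supports PD-L1 expression and glycolysis in these cells, but AMPK's contribution remains unresolved. The matching decreases establish neither equal contributions nor a shared pathway. Check phospho-ACC and phospho-S6, since dorsomorphin might itself lower mTOR signalling, then knock down AMPKα1. Credit AMPK only if knockdown reproduces the effect and dorsomorphin adds little further.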